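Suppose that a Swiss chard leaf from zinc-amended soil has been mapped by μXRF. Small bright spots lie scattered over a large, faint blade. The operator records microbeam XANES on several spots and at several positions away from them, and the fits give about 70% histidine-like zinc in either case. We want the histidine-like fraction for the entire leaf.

Signal scales with zinc content, so usable spectra, even away from spots, come from above some concentration threshold. Let w be the background-subtracted counts in the sampled intensity range divided by the total for a representative map. With histidine fraction f there, conservation of zinc gives

f_bulk = w × f + (1 − w) × f_rest.

Agreement among points constrains f but leaves f_rest free. If w were 0.3, then f = 0.7 would permit anything from 0.21 to 0.91. Hence, measure f_bulk directly by bulk XANES on matched, intact leaves, and compare the spots with that.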